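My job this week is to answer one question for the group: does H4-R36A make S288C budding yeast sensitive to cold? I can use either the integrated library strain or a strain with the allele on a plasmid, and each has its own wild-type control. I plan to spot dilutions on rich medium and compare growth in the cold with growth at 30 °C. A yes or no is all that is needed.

A rushed histone result can credit a substitution with something peculiar to the strain carrying it. Some H3/H4 library alleles lose sensitivities or grow worse on plasmids in a new host, with no settled answer about which form to believe. For an unfamiliar allele, I would therefore make new haploid integrants and check that the phenotype is inherited with the mutation.

But my question is about cold sensitivity of H4-R36A in S288C. That sensitivity holds in the library strain, on a plasmid and after fresh integration. My choice of version won't change the answer, so rebuilding would buy me nothing. I am not being asked about its other growth traits.

I'll match the starting densities, make tenfold dilutions, and spot the mutant beside its own control on duplicate sets of plates. One set goes in the cold and the other at 30 °C, so I can distinguish a cold-specific defect from any general slowness. The cold plates will need longer.

I'll streak the library strain and its control today and run the ordinary spot test.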